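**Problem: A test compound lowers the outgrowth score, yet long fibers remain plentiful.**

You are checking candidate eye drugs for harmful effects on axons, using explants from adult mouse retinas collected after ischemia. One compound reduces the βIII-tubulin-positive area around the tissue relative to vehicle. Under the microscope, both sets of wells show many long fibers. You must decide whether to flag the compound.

**Possible cause:** Vehicle scores may be inflated by glia. Ischemia increases Müller cell and astrocyte migration, and some migrants express βIII-tubulin. A drug that restrains them shrinks the area without affecting axons.

**Fix:** Counterstain both groups for GFAP. Working blind, count only threadlike, continuous, tubulin-positive, GFAP-negative fibers intersecting a perimeter 200 µm from the explant, and settle overlaps confocally. Flag reduced axon growth if this count falls consistently across animals. The supporting evidence is sparse and from rats, so look for double-labeled cells in your own mouse cultures.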